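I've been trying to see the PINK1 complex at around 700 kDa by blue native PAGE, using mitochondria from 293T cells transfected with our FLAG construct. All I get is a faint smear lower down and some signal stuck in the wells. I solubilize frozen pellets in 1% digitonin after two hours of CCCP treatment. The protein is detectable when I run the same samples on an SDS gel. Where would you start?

I'd start with the sample preparation, using fresh mitochondria and a digitonin titration. Signal in the wells suggests incomplete solubilization or aggregation, while the lower smear could be PINK1 that has fallen off the TOM complex or never joined it.

1. The ratio of detergent to protein matters more than the percentage. Try 2, 4 and 8 g of digitonin per g of protein, with 50 µg of mitochondria each, for 20 to 30 minutes on ice. A good buffer is 20 mM Bis-Tris pH 7, 50 mM NaCl and 10% glycerol with protease inhibitors. Use high-purity digitonin, spin at 20,000 g for 15 minutes at 4 °C, and add Coomassie G-250 only to the supernatant, at a quarter of the detergent concentration.

2. Overexpression may be swamping TOM, leaving excess PINK1 to aggregate. Try five to ten times less plasmid. Check that the FLAG is C-terminal too, since an N-terminal tag can disrupt targeting.

3. The complex may be lost during handling. Frozen mitochondria can work, but compare them with a fresh, cold preparation. Treat with 10 to 20 µM CCCP for three hours and keep it in the isolation buffers to prevent repolarization.

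4. Detection may be poor because the epitope is buried or the complex transfers badly. Soak the gel in buffer containing SDS and DTT, wet transfer to PVDF, remove the Coomassie with methanol, and try a PINK1 antibody.

The quickest way to separate these is to reprobe your blot for TOM40 or TOM22. A crisp TOM complex at roughly 400 to 500 kDa points to PINK1 expression or detection, whereas smeared TOM implicates the preparation. Running the digitonin supernatant and pellet on an SDS gel will also show how much PINK1 you extract.

If TOM looks fine, confirm that your construct is full-length wild type. An outer membrane anchor may bypass TOM, and disrupting the helix at residues 111 to 135, or the C-terminal extension it packs against, can impair TOM association. Either can leave PINK1 detectable but inactive. Results with anchored PINK1 vary between labs, so check yours beside wild type, blotting for phospho-Ser65 ubiquitin too.

Include an untreated lane, since the real band should depend on CCCP. If it still won't appear, try endogenous PINK1 in untransfected cells or a stable line with low expression.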